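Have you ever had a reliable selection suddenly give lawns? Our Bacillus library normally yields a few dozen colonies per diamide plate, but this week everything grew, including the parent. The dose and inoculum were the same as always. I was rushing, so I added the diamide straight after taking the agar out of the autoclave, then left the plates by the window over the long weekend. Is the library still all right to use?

Your library is very probably fine, and the plates are the likely problem. The parent grew too, which points to a loss of selection. Diamide is reactive and does not tolerate heat well, so adding it to agar straight from the autoclave probably destroyed much of it. A long weekend in sunlight may have removed more. A deteriorated stock solution is the next possibility, while a contaminant in both cultures is much less likely unless the lawns look unusual.

Remake the plates with the agar cooled to about 50 °C in a water bath. Add freshly dissolved, filter-sterilised diamide at your usual dose, mix well and pour straight away. Keep the plates dark and use them the same day or the next. Store the powder dry at minus 20 °C, and freeze any solution in single-use aliquots.

Before spending more library, plate the parent at your usual inoculum on plain agar, a leftover suspect plate, and properly poured plates made with the old and the fresh diamide solutions. Include a known resistant isolate if you have one. If both new sets stop the parent, it was the heat or light, and if only the fresh solution works, discard the old one. If the parent grows on both, check the stock calculation, restreak it from the freezer, and try a new bottle of diamide at half, one and two times your normal dose.

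Once the parent is inhibited again, repeat the selection from an untouched frozen aliquot of the library. Don't pick or pool from this week's lawns, because they were effectively unselected and the extra growth may have skewed representation. If those plates hold your only copy, scrape them all, pool and freeze in 15 to 20% glycerol, then reselect, accepting that some rare clones may be lost. Testing the parent on one plate from each future batch will catch this before it costs you a selection.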